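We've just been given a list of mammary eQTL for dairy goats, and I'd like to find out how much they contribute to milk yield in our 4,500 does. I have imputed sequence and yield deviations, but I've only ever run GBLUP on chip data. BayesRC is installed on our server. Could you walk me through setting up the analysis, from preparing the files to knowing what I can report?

I'd run BayesRC with two classes, eQTL and everything else, then compare the eQTL share of genetic variance with that of matched random variants.

First check that the eQTL and genotypes use the same goat assembly. Drop variants with minor allele frequency below 0.01 or imputation R² below about 0.8, then prune near duplicates in PLINK at r² above 0.95, keeping the eQTL. Lead eQTL plus a few hundred thousand background variants is manageable. Aim for roughly 1,000 or more in the eQTL class, since the prior strongly influences small classes.

You'll need genotypes, yield deviations in the same animal order, and a class label for each variant in exact genotype order. Copy the formats from your installation's example, as versions differ. Weight does by their number of records if supported, and account for breed or herd effects not already removed.

Use the usual four mixture variances of 0, 0.0001, 0.001 and 0.01 times the genetic variance. Time a short trial, then run five chains of 50,000 iterations, discarding the first 20,000 and saving sampled effects. Check that chains agree and heritability is near your GBLUP estimate. If they disagree, run longer.

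For each saved sample, calculate the does' genetic values from the eQTL alone and divide their variance by the variance of total genetic values. Repeat the analysis with at least ten random sets matched for number, allele frequency and distance to genes. A GREML with two relationship matrices in GCTA is a useful cross-check, close to the GBLUP you know, and fast enough for 100 random sets.

BayesRC can understate the eQTL share, because the much larger background class offers many linked substitutes for small effects. This leakage can be slight or severe, so simulate a few traits on your own genotypes at your heritability, with all, half and none of the genetic variance from eQTL, and refit. Discount the background's effects and variance only if those runs show substantial leakage, since they may be real signal your list missed.

Report the variance share with its 95% credible interval, how well the simulated shares were recovered, enrichment over the random sets, and prediction accuracy against BayesR without classes, validated across sire families. Rerun without the casein and DGAT1 regions in the eQTL class, since they could dominate. Describe the result as variance tagged by eQTL, because linkage prevents you from claiming they cause it.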